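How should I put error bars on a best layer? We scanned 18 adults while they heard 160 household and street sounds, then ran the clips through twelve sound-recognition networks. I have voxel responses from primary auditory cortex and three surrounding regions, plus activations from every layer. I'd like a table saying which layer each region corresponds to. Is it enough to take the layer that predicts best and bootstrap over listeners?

Best answer: No, because every resample uses the same metric. A layer can win almost every time under regression and lose under representational similarity analysis (RSA). Regression reweights units and can discard features the brain lacks, while RSA counts them against the layer. Neither is known to be correct, so run both.

For regression, fit cross-validated ridge models to time-averaged activations, score noise-corrected held-out predictions, and take each region's median best layer across voxels. For RSA, compute 1 − Pearson r between patterns for every sound pair, pick the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out sounds.

Keep networks that beat a spectrotemporal baseline. Convert layers to (index − 1)/(number of layers − 1) and average over listeners.

Now correlate depths across network-region pairs, both between metrics and between listener halves within each metric. If the halves disagree, you have noise. If they agree far better than the metrics do, extra listeners probably won't help. Label disputed layers by metric and claim only what both support, which may just be that non-primary regions sit deeper.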